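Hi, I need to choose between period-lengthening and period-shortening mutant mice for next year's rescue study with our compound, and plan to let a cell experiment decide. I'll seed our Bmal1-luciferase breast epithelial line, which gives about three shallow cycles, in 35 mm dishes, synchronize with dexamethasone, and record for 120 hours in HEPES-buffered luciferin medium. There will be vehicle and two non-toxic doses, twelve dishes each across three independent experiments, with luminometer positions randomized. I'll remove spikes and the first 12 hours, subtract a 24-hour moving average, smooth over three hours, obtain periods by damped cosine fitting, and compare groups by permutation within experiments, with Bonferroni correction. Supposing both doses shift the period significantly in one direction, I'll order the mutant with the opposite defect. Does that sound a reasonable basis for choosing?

Your mouse order rests on the sign of one fitted number, so I am thinking about how clock timing becomes light and then a period. The compound could inhibit luciferase or alter cellular ATP, but constant dimming changes amplitude without moving peaks. Non-toxic doses make cell loss less worrying, and randomized positions deal with temperature differences in the luminometer.

Next I wonder whether subtracting a 24-hour average pulls the answer towards 24 hours. For a clean damped cosine it preserves the period, as does three-hour smoothing, so I would keep both. However, a centred average needs twelve hours on either side. After your initial trimming, fully supported data begin around hour 24, which may leave only about two useful cycles from this shallow rhythm.

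That matters when the fit compresses everything into a single period. A damped cosine assumes a fixed shape and steady frequency, and the strongest early cycle dominates it. If the compound alters recovery from dexamethasone, broadens one peak or leaves a curved baseline, the fit can absorb that as a period change. A temporarily delayed first peak, for example, narrows the gap to the second and can look like shortening even when the clock runs slightly slower. Both doses could share this distortion, and permutation testing would simply confirm that it is reproducible.

Breast cells also differ from the brain's pacemaker, but they share its core machinery, so a true shift is a reasonable guide to direction. Whether it carries over is what the rescue study will test.

I see a real risk of choosing the wrong mutant from the fit alone, though I cannot say it is the likeliest outcome. I would add one precaution before ordering: check that successive peaks and troughs drift progressively away from vehicle in the fitted direction. If they do, I would order with reasonable confidence. If the offset stays constant, reverses or cannot be resolved, I would wait for confirmation in a strongly rhythmic line.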